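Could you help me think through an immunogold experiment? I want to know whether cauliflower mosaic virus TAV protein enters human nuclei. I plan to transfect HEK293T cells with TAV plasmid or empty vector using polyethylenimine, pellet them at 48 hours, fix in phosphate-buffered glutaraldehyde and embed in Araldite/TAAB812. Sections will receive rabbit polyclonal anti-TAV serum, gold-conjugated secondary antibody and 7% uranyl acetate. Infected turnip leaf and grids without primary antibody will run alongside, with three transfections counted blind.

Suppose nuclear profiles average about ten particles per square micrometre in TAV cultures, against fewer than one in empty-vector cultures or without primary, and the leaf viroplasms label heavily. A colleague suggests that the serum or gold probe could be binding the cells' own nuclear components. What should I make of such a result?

The telling number is the count in the empty-vector nuclei. Whole rabbit serum can contain antibodies that recognise nuclear material, and glutaraldehyde-fixed chromatin can be sticky, so your colleague's suggestion is a reasonable one to check. But those cells contain the same human nuclear components, were exposed to polyethylenimine and plasmid, and received the same fixation, serum and gold probe. If endogenous binding produced ten particles per square micrometre, they would show about ten too. They show fewer than one.

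The grids without primary antibody separately put sticking of the gold probe at that same low level. Heavy labelling of the leaf viroplasms shows that the serum recognises TAV in embedded material, in the place where it should be.

For cross-reactivity to explain the result, TAV would have to induce a large increase in some host nuclear protein that this particular serum also happens to recognise. Nothing here points to that coincidence. Nor can the roughly 20 to 30 nm between an epitope and its gold particle carry cytoplasmic label across a nuclear profile several micrometres wide.

I would read a more than tenfold excess, counted blind across three transfections, as good evidence that TAV enters the nuclei of HEK293T cells expressing it. Report the density for each transfection beside both controls, and estimate the specific labelling at roughly nine to ten particles per square micrometre.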